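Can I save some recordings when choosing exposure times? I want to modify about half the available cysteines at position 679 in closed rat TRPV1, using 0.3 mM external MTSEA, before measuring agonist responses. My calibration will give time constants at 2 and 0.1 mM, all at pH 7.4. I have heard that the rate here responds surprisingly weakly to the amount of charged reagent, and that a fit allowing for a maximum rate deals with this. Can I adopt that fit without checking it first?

No. It is the right thing to try first, but any two points define a line, so your calibration cannot tell you whether the equation is suitable.

The effect itself is real. With 2 mM MTSEA at that site, going from pH 7.4 to around 10 lowers the charged form tenfold or more while the time constant merely doubles. Near saturation is the leading explanation, with a possible contribution from increased thiolate or different gating at high pH. Simply multiplying your 2 mM time constant by 2/0.3 therefore risks a substantial overexposure.

Start with clean measurements. Make the MTSEA fresh, confirm the final pH with a meter, and interleave sweeps without reagent so that you can correct for rundown. Count only inhibition that survives washout. One option for mopping up reagent that gets through the membrane is 40 mM L-cysteine in each day's new pipette solution.

Next, compare your two time constants. If τ at 0.1 mM is about twenty times τ at 2 mM, simple scaling covers your working concentration. If the ratio is much smaller, calculate the charged concentration as C = total/(1 + 10^(pH − 8.5)), which is about 93% of the total in your buffer. Draw τ against 1/C with an unconstrained intercept. In τ ≈ τmin × (1 + K/C), that intercept is τmin, and K is the slope divided by it.

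Then comes the step you hoped to skip. Write down the predicted τ for 0.3 mM, and measure it in closed channels at the same voltage and pH. For a single exponential time course, half completion takes 0.69 × τ.

If prediction and measurement agree within your scatter, set exposures from the fit. If they disagree, time this experiment from the directly measured τ, and make future predictions only in a range where rate proves proportional to concentration.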